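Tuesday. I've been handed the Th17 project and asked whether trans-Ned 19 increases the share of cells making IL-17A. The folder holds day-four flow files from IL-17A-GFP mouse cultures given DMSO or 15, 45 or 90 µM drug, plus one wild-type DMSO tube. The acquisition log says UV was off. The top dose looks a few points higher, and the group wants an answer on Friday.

My first instinct is to gate on the wild-type DMSO tube and copy that everywhere. But this drug can add GFP-channel signal even without UV, so brighter negatives could mimic a repeatable dose response. The evidence is thin, and these files can't tell me whether our machine sees it. Friday's answer will be "unresolved."

I need a rerun with wild-type cells at 0, 15, 45 and 90 µM, activated, incubated, washed and acquired alongside the reporters. Each wild-type tube's 99.5th percentile will become the cutoff for that dose only. If none shifts, I can keep one gate. I'll inspect the other detectors too, and subtract matching wild-type medians from linear intensities.

For a cross-check, I'll measure f, the fraction of treated wild-type cells inside the DMSO gate. Assuming real positives clear it, (observed − f)/(1 − f) should approximate my regated result.

If an increase remains, I'll follow up with ELISA and roughly tenfold more concentrated BZ194. I also want a division dye, since cells at 90 µM may barely proliferate.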